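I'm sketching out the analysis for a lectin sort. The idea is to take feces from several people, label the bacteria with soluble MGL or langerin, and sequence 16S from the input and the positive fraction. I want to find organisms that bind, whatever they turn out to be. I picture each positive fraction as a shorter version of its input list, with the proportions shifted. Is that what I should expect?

The detail that matters is that I want any binder, while my picture only allows for organisms detected in the input. With these lectins and human feces, positive fractions can contain additional variants, some recurring from person to person. They may look like contamination, and strains matching them can still bind specifically. Trimming to the input list would throw those leads away.

I can't divide by an abundance I never measured, so the recurring ones get their own sheet and no score. I'll favor those concentrated on the positive side when I sequence equal events from both gates of one sample. A stained and sorted blank will flag outside sources.

The deciding work is in pure culture, covering every species that matches a chosen variant, since they needn't behave alike. I need staining in calcium buffer that is blocked by sugar (GalNAc for MGL, mannan for langerin) and independently by EGTA. That tells me about my strain as grown, not who was in the tube or the donor. I'll keep the unfiltered table and budget for strains.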